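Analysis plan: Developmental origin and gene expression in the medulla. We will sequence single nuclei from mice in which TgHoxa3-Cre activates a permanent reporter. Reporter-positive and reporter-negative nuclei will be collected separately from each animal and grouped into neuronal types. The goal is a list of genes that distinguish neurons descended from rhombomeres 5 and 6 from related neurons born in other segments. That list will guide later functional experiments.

Origin labels will be validated before any expression comparison. TgHoxa3-Cre leaves part of r6 unrecombined at E11.5, so we expect its negative pool to contain r6 descendants. An entire neuronal type could land on the wrong side, turning its markers into apparent markers of other segments.

We will add MafB-Cre, which covers all of r6 at that stage, using the same reporter. Coverage in our animals will be checked against the Hoxb4 boundary in embryos collected when the neurons are specified. We will then calculate each type's labeled fraction per animal and driver, allowing for how deeply each pool was sampled.

Types labeled by both drivers will enter the r5/r6 group. For types labeled by MafB-Cre alone, birth in caudal r6 is the leading explanation, ahead of recombination just outside r6 or Cre expression later in development. They will be analyzed separately until boundary sections and a Cre expression time course eliminate the latter two.

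Only types that stay negative with verified complete coverage will enter the comparison group from other segments.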